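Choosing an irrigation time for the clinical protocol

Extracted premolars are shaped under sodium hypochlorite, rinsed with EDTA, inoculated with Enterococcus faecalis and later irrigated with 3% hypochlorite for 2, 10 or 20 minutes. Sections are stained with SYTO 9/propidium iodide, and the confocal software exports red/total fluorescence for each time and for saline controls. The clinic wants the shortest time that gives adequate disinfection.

1. Hold off fitting a time-kill curve. Hypochlorite, particularly with EDTA, damages dentin so that it can stain red without bacteria. The color fades with depth as killing would, so a rising ratio could reflect accumulating damage.
2. Prepare new roots with saline, sonically activated 17% EDTA and an ultrapure water rinse. Shaping under hypochlorite compromises every group, and thiosulfate cannot repair collagen.
3. Give uninfected roots each full irrigation time, then image matching depths and root levels at identical settings. Each duration needs its own background estimate because the evidence is mostly qualitative and no correction factor exists. Keep untreated infected and uninfected controls too.
4. At high magnification, count only bacterial signal inside tubules, since rings and diffuse color can be dentin. Uninfected roots should score almost no killing.
5. Compare times, level by level, on dead-zone area minus lumen and on green survivors within that zone, because reach does not guarantee eradication.
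6. Confirm the chosen time by culture, which this staining cannot affect. The image measures are exploratory, and inseparable signals must be reported as confounded.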